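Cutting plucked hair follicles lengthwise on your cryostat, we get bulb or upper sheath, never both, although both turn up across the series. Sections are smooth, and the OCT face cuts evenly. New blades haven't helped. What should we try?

Most likely the follicles are tilted relative to the cutting plane, so the blade passes through one end before reaching the other. Over a 3 mm follicle, just 3° puts the ends about 150 µm apart in depth, roughly its whole width. An evenly cutting face only shows that the block is aligned.

Your existing series should tell you which fix you need:

- If the profile moves steadily from one end to the other, it's tilt. When all the follicles run the same way, adjust the specimen head a degree or two at a time, bringing the end that appears last toward the blade. If they differ, embed them flatter.
- If the middle appears before or after both ends, the follicle is bowed. Lay it on its side so that the curve lies parallel to the cutting plane.

For the next batch, I'd embed them on a surface the blade has already cut, which puts them parallel to its path:

1. Trim the shaft to 1 to 2 mm above the sheath, since a long, springy hair lifts the follicle. Handle them by the shaft and don't let them dry.
2. Freeze plain OCT on the chuck and section it flat. Lock the head angle and mark the chuck's rotation.
3. Lay two or three follicles on it, touching along their whole length. Cover with a little chilled OCT and freeze immediately, without melting the bed.
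4. Retract the head, reseat the chuck at its mark and let the temperature settle. Skip coarse trimming.
5. Collect every section at 8 to 10 µm. Expect only a few through the center of each follicle.

Uncut frozen follicles can be re-embedded this way too, if you keep them cold and pare off the old OCT. Try a spare first, especially if they're unfixed, since warming may harm morphology or RNA.

A mold can also work, though follicles may lift. Under a dissecting scope, lay them in a thin film of OCT, freeze on a level metal block cooled with dry ice, and top up as the film turns white. Cut from the floor side, aligning on the empty margins. For strongly curved follicles, stain whole mounts and take confocal stacks.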